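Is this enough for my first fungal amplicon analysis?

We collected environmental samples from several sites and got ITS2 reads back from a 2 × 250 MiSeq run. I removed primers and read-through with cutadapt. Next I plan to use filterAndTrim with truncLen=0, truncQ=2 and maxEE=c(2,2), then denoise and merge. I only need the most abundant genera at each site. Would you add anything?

Yes, add Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20 before filterAndTrim, for all samples, and keep pairs where both mates survive. Some taxa produce reads that turn bad partway through, and truncQ=2 barely touches them. Your most abundant genus could therefore be thrown out during filtering and merging. Raising maxEE probably won't rescue it, because the bad tails still obstruct merging, whereas window trimming removes them. Learn errors from the trimmed reads, then compare genus counts with your original plan. Watch for losses too, since shortened mates may no longer span long amplicons.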